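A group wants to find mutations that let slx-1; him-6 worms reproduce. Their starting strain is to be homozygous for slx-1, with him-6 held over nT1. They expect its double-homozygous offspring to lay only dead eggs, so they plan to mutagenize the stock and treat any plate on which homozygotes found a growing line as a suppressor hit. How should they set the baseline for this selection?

Start from what the selection requires: without a suppressor, the genotype must never found a line.

The evidence for that would be dead eggs from mothers that all share two things, their genotype and their parental stock. Adding broods keeps both fixed, so it cannot show which one the zero depends on.

Now change the stock. From nT1, slx-1; him-6 gives no viable progeny. From hT2, roughly 15–20% of its eggs hatch, and it can be propagated. Growth therefore needs no induced suppressor, and a candidate that breeds after being crossed into another stock might be showing only ordinary survival.

It follows that the baseline must be derived again before mutagenesis. Outcross each mutation at least four times and build slx-1/hT2; him-6 with a GFP-marked balancer. Pick non-green daughters of green mothers and score their eggs, since viability fluctuates in later generations. Confirm survival by propagating the line and repeating with a second him-6 allele.

The group should drop the live-or-dead selection and screen for hatching well above that of unmutagenized, first-generation homozygotes from the same hT2 stock.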